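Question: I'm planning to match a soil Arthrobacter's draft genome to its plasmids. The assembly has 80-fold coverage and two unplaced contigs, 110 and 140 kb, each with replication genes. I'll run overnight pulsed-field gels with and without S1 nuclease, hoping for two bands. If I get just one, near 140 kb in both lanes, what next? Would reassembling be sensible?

Best answer: You would be letting the number of positions decide the number of molecules. Distinct species with similar mobility collapse into one signal, so that tally errs low. Brain researchers face this with amyloid precursor protein, whose secreted and full-length versions nearly coincide on a blot and need form-specific antibodies to tell them apart.

I would suspect that your 140 kb contig is a circle that stays in the well until S1 opens it. The other could be a linear plasmid running at the same place, since linear plasmids can assemble well short of their gel size. Forcing the assembly to fit one band could erase a real replicon.

The band gives a minimum, so test that suspicion first. Make a probe unique to each contig, check that they don't cross-hybridize, and blot both lanes from the wells down. If I'm right, one probe should mark the band in both lanes, while the other marks the untreated well and the S1 band. Don't call the first linear yet, because circles sometimes band untreated. Choose an enzyme cutting it once, nowhere near the contig ends, and look for two shorter fragments if linear or one full-length fragment if circular.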